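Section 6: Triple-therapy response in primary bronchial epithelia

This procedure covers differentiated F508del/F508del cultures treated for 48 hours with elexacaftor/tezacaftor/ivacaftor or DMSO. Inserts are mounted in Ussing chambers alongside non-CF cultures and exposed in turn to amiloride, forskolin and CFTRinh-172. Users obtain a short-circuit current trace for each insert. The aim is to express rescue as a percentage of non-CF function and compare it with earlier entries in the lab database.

1. Prepare both baths with phosphate: 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, offset by 4.9 mM less KCl. This step matters most. Phosphate-free saline lowers rescued mutant current but spares non-CF current, so the percentage reads low despite normal controls.
2. Combine calcium and phosphate only at final dilution, because concentrated mixtures precipitate. Set pH 7.4 at 37°C and inspect the solution.
3. Never remove apical sodium, since phosphate's enhancement depends on it. For a gradient, substitute sodium gluconate for NaCl.
4. Bathe all groups identically and define I as the CFTRinh-172-sensitive current, because treated cells secrete before forskolin. Enter 100 × I(treated)/I(non-CF) and the DMSO equivalent.
5. Verify the effect locally, as the supporting evidence is limited. Mount a spare treated insert without phosphate, then add pH-matched phosphate apically. Look for a rise within a few minutes. Apply CFTRinh-172 after about ten, since phosphate transport can carry current itself.
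6. Check the buffer behind each older entry. Flag and repeat phosphate-free measurements, because no general conversion factor exists.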